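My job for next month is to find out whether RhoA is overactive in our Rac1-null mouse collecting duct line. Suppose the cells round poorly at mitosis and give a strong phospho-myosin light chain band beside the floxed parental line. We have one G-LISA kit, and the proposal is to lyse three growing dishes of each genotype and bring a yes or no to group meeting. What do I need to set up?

Growing dishes alone would give me a misleading no. In these cells, RhoA activity looks normal in asynchronous culture despite the high phospho-myosin, and it looks normal at G1/S too. It exceeds the control level after G2 arrest with RO-3306.

So each genotype needs three arms. One stays asynchronous. One gets 2 mM thymidine for 18 hours, a 9-hour release, and another 18-hour block. The third, which matters most, gets 2 µM RO-3306 for 20 hours.

I must have cold lysis buffer ready when that block ends. After washout, the nulls reach mitosis within about 15 minutes while controls take up to an hour, so dawdling would leave me comparing different phases. Spare wells will tell me whether DNA content and cyclin B1 show equal G2 enrichment, and whether phospho-histone H3 is no higher in the nulls.

Whether the rise also occurs in undrugged G2 cells is unsettled, so my slide will name the treatment. I'll order the inhibitor today and lay out the plate to compare null with parental within each arm.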